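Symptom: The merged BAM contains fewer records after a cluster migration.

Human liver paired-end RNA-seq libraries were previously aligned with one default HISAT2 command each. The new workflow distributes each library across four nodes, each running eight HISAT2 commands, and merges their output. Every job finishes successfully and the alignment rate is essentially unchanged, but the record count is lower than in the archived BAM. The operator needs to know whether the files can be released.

A quick verdict of lost reads would confuse records with reads, while approving the files on alignment rate would overlook a change in which reads count as unique.

Likely cause: Each HISAT2 process builds its own collection of splice sites. Smaller collections appear to reveal fewer alternative placements, so secondary records disappear and some multimappers become apparently unique. This does not indicate greater accuracy.

Checks:

1. Count processes. Four nodes running eight each make 32 independent chunks.
2. Confirm that both BAMs account for all input reads.
3. With the version and index held fixed, compute 100 × (merged − unsplit) / unsplit for secondary alignments and unique reads. At this chunk count, a drop of about a tenth and a rise of about 2%, respectively, are plausible.
4. Pair up unique reads by name and mate to count changed locations, and compare mismatch rates.
5. Investigate reversed or far larger shifts. These guide values are thinly supported and may vary with depth, read length and annotation.

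Action: Run fewer processes with more threads, and realign as needed so that libraries analysed together share one arrangement.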